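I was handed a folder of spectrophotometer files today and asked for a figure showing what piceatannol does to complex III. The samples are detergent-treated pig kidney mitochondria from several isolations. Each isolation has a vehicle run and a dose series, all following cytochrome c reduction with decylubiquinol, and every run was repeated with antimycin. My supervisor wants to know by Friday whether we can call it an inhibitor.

These traces record cytochrome c being reduced by any route, and a redox-active polyphenol may supply one. If it competes with the enzyme for substrates, blocking the enzyme can change the background. Even same-dose subtraction could then give me an apparent loss.

So I need to see which trace moved. I'll extract initial slopes, T without antimycin and B with it, and draw both beside S = T − B against dose, all in the same absolute units. I'll take changes from each isolation's vehicle, add confidence intervals across isolations, and read them through ΔS = ΔT − ΔB.

If T drops over a flat B, I have a case for inhibition. If B rises under a convincingly flat T, I'll report probable nonspecific electron transfer and say inhibition is unproven. If T drops and B rises, it could be both.

A rising B also means testing piceatannol without mitochondria, on each substrate and the pair, though that could miss a membrane-dependent bypass. I'll request oxygen consumption data too, because real inhibition could lie underneath.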